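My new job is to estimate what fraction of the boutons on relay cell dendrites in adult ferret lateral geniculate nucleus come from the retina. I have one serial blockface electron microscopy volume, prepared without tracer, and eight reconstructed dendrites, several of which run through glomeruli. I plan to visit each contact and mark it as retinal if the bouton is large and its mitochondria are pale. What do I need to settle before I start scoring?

I need to know whether anything else fits that description. In unlabeled blockface images of adult mouse geniculate, something does. The dendritic terminals of inhibitory interneurons, called F2 boutons, overlap retinal boutons in volume, and some have pale mitochondria. Results differ between labs, and the extent of the overlap in other species isn't established, so I should check this ferret tissue directly.

Raising my size threshold could lose small pale boutons without separating the classes, and I may not resolve flattened vesicles or symmetric synapses. The useful difference is that F2 boutons receive synapses as well as making them. That gives me a procedure.

1. I will shortlist pale and ambiguous boutons of every size.
2. I will follow each through consecutive sections. Any that both makes and receives synapses is F2 and leaves the retinal count, whatever its mitochondria look like. This step deserves most of my time.
3. I will accept a synapse only with parallel membranes and vesicles docked on the sending side in at least two adjacent sections, so that adhesion junctions don't mislead me.
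4. If a bouton runs out of the volume with no incoming synapse in view, I will leave it unresolved.
5. For the check, I will take fully contained boutons on dendrites with triads, where a retinal bouton contacts both the dendrite and an F2 bouton that contacts it too. I will calculate the retinal fraction from pallor alone, then again after a labmate independently reclassifies those receiving synapses as non-retinal.

Is this sure to work? I can rely on it to remove boutons with visible incoming synapses, but passing doesn't prove retinal origin. If the two fractions would lead to different conclusions, tracing the remaining candidates to their parent processes and dropping those from interneuron dendrites is worth trying, with no assured gain. I'll start with the comparison set and report whatever passes as putatively retinal.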